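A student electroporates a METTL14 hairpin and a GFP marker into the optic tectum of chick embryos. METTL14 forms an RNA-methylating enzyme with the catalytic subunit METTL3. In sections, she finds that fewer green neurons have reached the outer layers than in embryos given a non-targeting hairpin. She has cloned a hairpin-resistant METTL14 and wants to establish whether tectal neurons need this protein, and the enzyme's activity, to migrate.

**1. Why might adding back her clone give a misleading answer?**

METTL14 depends on METTL3 for stability and function. The hairpin leaves the METTL3 transcript alone, but that does not guarantee enough free protein to pair with the added METTL14. Rescue could therefore fail even with a perfectly specific hairpin. Her most important decision is to include embryos that receive both subunits.

**2. How should she set up the experiment?**

She should begin by expressing METTL14 with and without METTL3 and comparing soluble with total protein. Aggregation alone, or stabilization by METTL3, signals dependence on the partner.

She then combines the hairpin with empty vector, resistant METTL14, METTL3, or both, keeping her non-targeting control. The promoters must work in the same cells at the same stage. Additional embryos receive METTL3 or the pair without knockdown to reveal overexpression effects.

Holding METTL3 constant, she tries closely spaced METTL14 doses and selects the lowest that restores migration completely. She scores position while control neurons are still arriving, because slow cells may catch up later. To test catalysis, she repeats the paired rescue with inactive METTL3.

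**3. What can she conclude from the possible outcomes?**

Each rescue must be judged against both knockdown and control. If the pair restores positioning and neither subunit does, the defect is probably specific and partner-dependent. She should confirm that METTL3 knockdown causes a similar defect. Loss of rescue with inactive METTL3 would point to a need for methylation.

Any METTL14 variants come after successful wild-type rescue, with METTL3 present and protein levels matched. A rescuing variant could still be unstable, so it needs separate solubility and activity assays.

Support for this approach rests on limited work with another complex in mouse cortex. If chick neurons have ample free METTL3, her clone may rescue by itself, which these groups will reveal.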